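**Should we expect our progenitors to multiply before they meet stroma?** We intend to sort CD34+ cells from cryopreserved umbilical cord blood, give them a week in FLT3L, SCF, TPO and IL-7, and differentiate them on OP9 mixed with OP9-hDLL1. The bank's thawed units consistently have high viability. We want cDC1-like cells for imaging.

**Best answer:** Freezing damage is the obvious fear, but the thaw viability answers that. Your plan does resemble one that can go badly, in which a culture recipe is carried over to cells whose needs differ. Progenitors from non-mobilized adult blood can stall without feeders and yield little on OP9 alone, whereas direct plating on human marrow stromal cells with OP9-hDLL1 can give about ten times more. Labs disagree on this, so people using that source should check it.

That trouble requires a mismatch between source and method. You have cord blood, for which this method was developed. Expect expansion during the cytokine week, followed by a mixed culture containing cDC1-like cells. Pre-expand as planned, transfer to OP9/OP9-hDLL1, and sort your imaging cells at harvest.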